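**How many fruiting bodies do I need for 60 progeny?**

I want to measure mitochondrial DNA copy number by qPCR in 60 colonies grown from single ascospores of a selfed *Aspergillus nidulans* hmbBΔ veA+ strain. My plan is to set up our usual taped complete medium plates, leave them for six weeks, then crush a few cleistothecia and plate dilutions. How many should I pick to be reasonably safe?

**Best answer:** Plan on pooling dozens, but change your plates first. On taped or ordinary unsealed plates, this mutant makes only barren or small, spore-poor cleistothecia. Deep, unsealed agar lets a few reach normal size, and these can hold ten times as many spores or more.

Pour several 9 cm dishes with 40–45 mL of complete medium each. Inoculate so that the colonies keep free edges, and incubate in darkness at 37 °C with the lids on and no tape. Pick the large cleistothecia from the colony perimeter.

Six weeks is also too late. Your strain accumulates spores with age while losing viability, so expect about ten or fewer live spores per cleistothecium at two to four weeks and none by six. The best harvest day is unsettled.

Even a full-sized cleistothecium is poorly fertile, and routine dilutions may leave you with empty plates. Try a first harvest at two weeks, plate thousands of counted spores, and use the colony yield to decide how many more to collect by week four.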